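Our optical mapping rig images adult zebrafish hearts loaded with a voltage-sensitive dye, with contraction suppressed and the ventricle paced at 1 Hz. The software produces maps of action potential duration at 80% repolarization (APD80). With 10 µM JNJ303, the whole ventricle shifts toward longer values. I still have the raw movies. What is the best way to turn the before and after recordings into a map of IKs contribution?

Subtracting the maps would show where the drug acts, but it would not identify the current. JNJ303 has an IC50 above 100 µM on zebrafish Kv7.1/KCNE1, over a thousand times the human value, so prolongation at 10 µM is probably off-target. That holds whether you record with a camera or an electrode. Work through these steps, giving priority to the second and fourth.

1. Extract APD25, APD50, APD80 and APD90 from a fixed ventricular region, averaging about ten beats. Check that residual motion is not distorting the traces. Use baseline, 10, 20 and 30 minutes, and image vehicle hearts on the same schedule to reveal drift.
2. Compute APD80 − APD25 in milliseconds per heart. This approximates phase 3, which IKs block should lengthen. With JNJ303, expect the delay to be present already at APD25, with little added afterward.
3. Compute APD25/APD80. Blocking IKs or IKr should lower it, so shape alone cannot distinguish the two.
4. Perfuse fresh hearts with 10 µM E4031 for 30 minutes to block IKr. Once the maps are stable, add the test drug while continuing E4031, and measure from that new baseline. Repolarization now relies more on IKs, so a true blocker should do more. Expect the effect of chromanol 293B to roughly double and that of JNJ303 to stay similar.
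5. Measure potency by voltage clamping oocytes expressing zebrafish Kv7.1, both alone and with zebrafish KCNE1, which native channels may largely lack. Do this for any activator too.

Label a map as IKs only when shape, response under E4031 and channel block agree. If the delay is early and phase 3 is unchanged, say that it suggests another target. Your present maps show prolongation that cannot be assigned to IKs.

These expectations rest on few hearts at 1 Hz and 28 °C. Include 100 µM chromanol to see whether your optics can resolve a small late effect.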